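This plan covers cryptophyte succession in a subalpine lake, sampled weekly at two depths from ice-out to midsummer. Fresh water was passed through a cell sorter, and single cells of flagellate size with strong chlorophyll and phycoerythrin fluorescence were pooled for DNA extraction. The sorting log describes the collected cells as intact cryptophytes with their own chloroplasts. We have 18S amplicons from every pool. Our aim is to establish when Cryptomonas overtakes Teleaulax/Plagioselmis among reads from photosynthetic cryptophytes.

An 18S read reports a cell's ancestry without showing whether that cell had a chloroplast. This matters for DNA from whole water, where aplastidic cryptophytes appear to be assigned to photosynthetic genera and can survive the removal of CRY1 and Goniomonas from the table. A photosynthetic curve then has to rest on cells examined for plastids. Here, the cells were selected for their plastids before DNA was extracted. Unpigmented relatives were left behind at the sorter, and a standard taxonomic analysis is appropriate.

1. Reads will be trimmed, quality filtered, denoised and cleared of chimeras. Extraction blanks will be reviewed, and libraries with too few reads will be set aside under a threshold chosen in advance.

2. Variants will be classified against a curated protist database such as PR2. Teleaulax and Plagioselmis will be treated as one group.

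3. Any stray reads from other eukaryotes, CRY1 or Goniomonas will be discarded. Remaining cryptophyte variants without a genus name will be retained as an unassigned group.

4. Each group's share will equal its reads divided by all retained cryptophyte reads in that pool.

5. Shares will be plotted by week, with one panel for each depth and gaps for missing samples.

6. The changeover will be defined as the first of two consecutive sampling dates on which Cryptomonas exceeds Teleaulax/Plagioselmis. It will be reported as the interval between that date and the preceding sample. If no such pair occurs, we will report no sustained changeover.

7. The calculation will be repeated with a stricter classification threshold to see whether uncertain assignments move the date.

Figures will be labeled as read composition within sorted photosynthetic cryptophytes. They will not be interpreted as cell concentrations, since the data are proportions and genera differ in gene copy number. The analysis can proceed on the existing sequences without further microscopy.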